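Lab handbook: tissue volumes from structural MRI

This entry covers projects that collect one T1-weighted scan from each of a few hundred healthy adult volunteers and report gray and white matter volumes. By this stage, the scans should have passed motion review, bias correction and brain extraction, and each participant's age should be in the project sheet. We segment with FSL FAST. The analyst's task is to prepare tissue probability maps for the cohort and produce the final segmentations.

Build age-matched priors from segmentations made without any priors, then keep those priors active through FAST's final classification.

Do not seed the first pass with standard MNI priors. They push every scan toward a similar error, apparently too much white matter and too little gray, and averaging preserves shared errors. Using them only for initialization can be worse than using none, even in young adults. Rebuild any inherited priors that were MNI-seeded.

1. Sort participants into five- or ten-year age bands. Either width works, so use decades when scans are scarce.
2. Run FAST on each native-space brain without `-a`, `-A` or `-P`, and save the partial volume maps. This step matters most, because everything later inherits its errors. Look for recurring mistakes, such as lesions labeled gray matter.
3. Make a template for each band. Scale scans to a common gray matter intensity, align them rigidly to MNI so that size is preserved, and average. Repeat nonlinear registration and averaging, from coarse to fine, until the root mean square difference between successive templates levels off.
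4. Apply each person's final transform to their partial volume maps and average each tissue separately. These averages are the priors.
5. Register the band's priors to each person and resegment, giving the maps with `-A`, the transform with `-a`, and adding `-P`. Without `-P`, the benefit of age matching may be lost.
6. Compare held-out scans with manual labels using Dice, 2|A∩B|/(|A|+|B|), where A is the automatic mask and B the manual one. Score gray and white separately, alongside prior-free and MNI-seeded baselines. Examine signed volume differences too, because overlap hides the direction of error.

Expect an improvement over prior-free segmentation in gray matter, but not necessarily in white. The evidence is limited, especially for older adults, so measure the gain locally. Patient scans and other software need their own validation.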